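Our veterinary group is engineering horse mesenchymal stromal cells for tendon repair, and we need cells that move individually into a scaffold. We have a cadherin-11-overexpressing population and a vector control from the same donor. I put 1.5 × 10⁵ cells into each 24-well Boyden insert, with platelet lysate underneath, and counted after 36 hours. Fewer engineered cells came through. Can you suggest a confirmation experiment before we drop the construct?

Confirm it with far fewer cells and a much shorter incubation. Cadherin-11 makes cells adhere to one another. On a packed membrane they have many neighbors to bind, and over 36 hours they may form clusters that stay above the pores. Cells that move better alone can then score worse, and an identical repeat would reproduce the error.

1. Measure the suspended cells and estimate coverage as number × footprint ÷ membrane area. At 20 µm across, your load amounts to about 1.4 times the area of a 0.33 cm² insert, even before spreading.
2. Seed both populations at about 2 × 10⁴ per insert, which covers roughly a fifth at that size. Stromal cells spread widely, so go lower if they do not stay apart. Include inserts with 2 × 10⁵ to measure migration under crowding.
3. Fix both populations at both densities after 4, 8 and 16 hours. These are starting guesses, and all should fall short of the doubling time.
4. Examine each upper surface before cleaning it. Select the earliest time with countable crossing at which both sparse populations are mainly single cells.
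5. Count the complete underside. If totals are small, use additional inserts before considering a heavier load or longer wait.
6. Divide engineered by control counts for every density and time. Compare densities at equal times so that duration is not confused with crowding.
7. Assess adhesion separately. Shake single-cell suspensions in nonadhesive dishes at about 80 rpm for 15 minutes, then count clusters of more than ten cells.

A similar deficit at both densities supports a real loss of motility. If the ratio shifts or crosses one, keep the results separate and judge individual movement by the sparse inserts. The dense result still matters if you will deliver concentrated cells. Evidence for reversal is narrow and comes from cancer cells, so this comparison is how you find out whether it applies to yours.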